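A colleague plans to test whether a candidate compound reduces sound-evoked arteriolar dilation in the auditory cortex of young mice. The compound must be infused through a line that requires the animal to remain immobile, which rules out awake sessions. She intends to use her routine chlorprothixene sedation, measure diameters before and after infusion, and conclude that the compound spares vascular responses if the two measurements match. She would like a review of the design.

Most people would first check for a strong wide-field calcium response and take it as proof of a healthy preparation. That check passes under chlorprothixene even when sound-evoked dilation is severely diminished. With little dilation left to inhibit, an active compound could look harmless. The suppression has been seen in example recordings, and how deep it usually goes remains open.

She should plan on about 1% isoflurane. Dilation will be larger and later than in an awake mouse, so her conclusion will apply to anaesthetised animals. She should avoid drifting above about 1.5%, where vascular responses tend to fade.

What holds in one lab does not always hold in another, so a short pilot comes first. Without the infusion line, she can measure resting and evoked diameters of the same arterioles in a few mice awake, with chlorprothixene and with isoflurane, each on its own day.

If her sedative leaves dilation intact, she can keep it, and if neither drug does, she needs another regimen. If only chlorprothixene suppresses it, she should test the compound under isoflurane.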